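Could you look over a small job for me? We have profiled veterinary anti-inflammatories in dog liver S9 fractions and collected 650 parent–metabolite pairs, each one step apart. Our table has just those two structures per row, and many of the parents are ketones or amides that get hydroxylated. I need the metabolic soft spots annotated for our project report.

People usually run whichever mapper is handy and mark changed bonds, but your added oxygens have no recorded source. RXNMapper can assign a carbonyl oxygen to the new hydroxyl, creating false sites. Probably for this reason, expect nearly twenty percentage points fewer exact labels than with maximum common substructure alignment.

Use that alignment, or LocalMapper, which does similarly, and label the hydroxylated atom. Evidence for this ranking is limited, so check against hand labels, counting exact, partial and neighbour-only matches separately. Inspect partial matches for relocated oxygens.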